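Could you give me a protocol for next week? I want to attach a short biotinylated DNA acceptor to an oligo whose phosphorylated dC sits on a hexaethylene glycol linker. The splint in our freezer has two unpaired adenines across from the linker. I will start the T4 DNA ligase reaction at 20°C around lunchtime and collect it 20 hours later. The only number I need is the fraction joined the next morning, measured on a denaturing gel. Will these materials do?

Yes, use the splint you have. Adenines become a serious problem when a long run lies opposite this linker: six give roughly 10 to 40 times less product than six thymidines. Your splint has only two. With tethered dC, two adenines start more slowly than two thymidines but nearly catch up by six hours, and both reach about 90% overnight. Since you need only the final yield, a redesign would buy speed that you have no use for.

1. Prepare a ligase buffer that gives a final ATP concentration of 33 µM or less. Check the label on any supplied buffer, because the usual 1 mM lowers the yield and leaves material behind as adenylated intermediate.

2. Combine the phosphorylated linker oligo at 3.3 µM with 1.25 equivalents each of your splint and the biotinylated acceptor. That comes to about 4.1 µM of each.

3. Make up a matching control tube with a splint that has a mismatched base opposite the dC. This tells you whether joining depends on the intended base pair. Set aside a little untreated substrate as a gel marker as well.

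4. Add T4 DNA ligase to 4 µM in both reactions, which is a slight excess over substrate, and leave them at 20°C for your planned 20 hours.

5. Stop the reactions in the morning and run them beside the marker on a denaturing gel. Look for unreacted substrate, the longer product, and any adenylate, which migrates about one nucleotide above substrate.

6. Quantify those three bands and divide product by their sum. Keep the adenylate in the denominator, because it has been activated but has not been joined.

Go ahead with the two-adenine splint from the freezer and plan on about 90% product the next morning.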